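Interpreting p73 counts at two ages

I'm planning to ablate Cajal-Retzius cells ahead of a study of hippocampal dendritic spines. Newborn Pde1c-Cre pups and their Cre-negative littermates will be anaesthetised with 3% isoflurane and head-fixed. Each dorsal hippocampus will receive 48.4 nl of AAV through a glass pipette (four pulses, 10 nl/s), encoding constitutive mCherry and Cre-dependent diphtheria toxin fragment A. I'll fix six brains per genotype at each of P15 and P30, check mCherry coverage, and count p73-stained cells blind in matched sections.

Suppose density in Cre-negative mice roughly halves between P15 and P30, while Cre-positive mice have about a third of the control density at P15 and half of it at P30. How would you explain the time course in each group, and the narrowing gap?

Setting the P15 control density to 100 puts the four results on one scale. Controls fall from 100 to 50, while Cre-positive mice fall from about 33 to 25. Both groups decline, but by a half and a quarter respectively.

A cell can leave this measurement by dying or by being spread through more tissue. Hippocampal Cajal-Retzius cells normally undergo substantial postnatal death, leaving a persistent minority. Growth alone would require the reference area or volume to double between P15 and P30, much more than is likely at that age. It probably contributes modestly in both groups, and recording layer areas alongside counts would show how much.

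In Cre-positive mice, a cell must take up virus, recombine the cassette and express the toxin before it disappears. Most killing should have occurred by P15, leaving mainly cells that escaped infection or recombination. Regional mCherry coverage does not mean that every Cajal-Retzius cell was infected. These cells are postmitotic, and their density never rises here, so there is no reason to invoke regeneration.

The remaining concern is reading too much into the ratio. If survivors declined just like control cells, they would fall from 33 to about 17 and stay at a third of control. Normal attrition therefore explains most of the shrinking absolute gap, but reaching 25 requires somewhat better survival. That excess is only eight units, which could be within the variation among separately injected groups of six.

The likeliest reading is normal developmental loss, with some dilution by growth, in controls, and early, incomplete ablation followed by a smaller decline in Cre-positive mice. The gap narrows because controls are losing cells whose counterparts were already ablated. If the change in ratio is reliable, the survivors are probably enriched for the long-lived population, although these counts cannot establish that. Depletion persists at P30, with no evidence of recovery.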